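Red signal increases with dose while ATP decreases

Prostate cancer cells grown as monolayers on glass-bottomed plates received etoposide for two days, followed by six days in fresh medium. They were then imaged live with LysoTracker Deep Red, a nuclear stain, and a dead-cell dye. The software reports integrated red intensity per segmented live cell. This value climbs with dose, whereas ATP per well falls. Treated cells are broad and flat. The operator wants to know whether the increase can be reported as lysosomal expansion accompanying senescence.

That ordinary interpretation is appropriate. A rising curve would be unexpected if the value were total Deep Red from an intact spheroid after a few days of treatment. There the dye marks the living outer layers, so reduced growth lowers the total along with ATP and outweighs any slight brightening. Here each value belongs to one live cell in a monolayer, and having fewer cells does not reduce it. A well can hold fewer cells, and thus less ATP, while each survivor holds more lysosomes.

Proceed with the standard analysis.

1. Confirm that all wells had the same dye concentration, loading time, and exposure, and that bright cells are not saturated. Intensities are comparable only under matched conditions.
2. Inspect the cell outlines at low and high doses. Merged neighbors inflate the value, while large cells split into pieces reduce it.
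3. Check that cells positive for the dead-cell dye and cells cut by the image border were excluded.
4. Subtract the background measured in matching wells without LysoTracker, since treatment can change autofluorescence.
5. Take the median per-cell intensity in each well, divide by the vehicle value, and plot it against dose. Use independently treated cultures as replicates, and let the fitted curve rise.
6. Report cell area and mean intensity alongside it. These show whether the acidic compartment grew in proportion to the cell or beyond it.
7. Confirm senescence in parallel wells with β-galactosidase staining and loss of EdU incorporation, because lysosomal staining alone does not establish lasting arrest.

If these checks hold, report a dose-dependent expansion of the acidic compartment consistent with senescence. Present ATP separately as a measure of the whole well. The opposite directions of the two curves need no correction.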